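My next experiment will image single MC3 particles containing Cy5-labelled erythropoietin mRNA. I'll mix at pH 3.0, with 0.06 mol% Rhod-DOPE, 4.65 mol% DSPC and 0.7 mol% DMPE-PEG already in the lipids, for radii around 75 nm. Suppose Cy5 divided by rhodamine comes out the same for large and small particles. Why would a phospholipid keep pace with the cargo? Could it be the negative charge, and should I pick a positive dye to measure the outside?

Expect that flat ratio, because both signals increase roughly as radius cubed in these particles. The dye probably occupies the interior, but the reason is unsettled. Protonated MC3 may carry the negative dye inward during mixing, or its unsaturated DOPE anchor may just dissolve in the core. Charge alone is therefore no basis for choosing a surface dye.

Keep rhodamine for volume normalization, taking its cube root for relative radius. To measure the outside, swap half your DMPE-PEG for 0.35 mol% Atto-488-DMPE-PEG, which reports area.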